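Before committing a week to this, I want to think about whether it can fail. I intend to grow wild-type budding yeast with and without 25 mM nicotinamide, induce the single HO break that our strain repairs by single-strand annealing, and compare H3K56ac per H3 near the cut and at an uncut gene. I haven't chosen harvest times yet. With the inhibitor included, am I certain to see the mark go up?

I must sample closely from HO induction through repair. Nicotinamide does reveal the local rise that sirtuin deacetylation otherwise hides, but the signal is transient, so a late harvest can miss it. The fading might reflect histone exchange or incomplete inhibition. I'll compare (H3K56ac IP/input)/(H3 IP/input) with each culture's precut value, looking for a rise only at the treated break, with similar repair and H3 recovery. Two flat curves would send me to check cutting, drug activity and antibody specificity. I'll schedule frequent harvests and judge reassembly from total H3.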